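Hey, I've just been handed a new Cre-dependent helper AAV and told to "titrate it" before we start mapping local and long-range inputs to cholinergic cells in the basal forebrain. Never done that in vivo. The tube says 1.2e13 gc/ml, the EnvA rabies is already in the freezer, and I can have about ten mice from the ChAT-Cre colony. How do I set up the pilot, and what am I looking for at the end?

Inject a dilution series of the helper, keeping rabies dose and timing fixed. You want the dilution that gives good spread with almost no labelling in Cre-negative mice, since trace TVA leak lets rabies infect cells directly and mimic local inputs, even with no stainable helper tag.

I'd try 1:10, 1:50 and 1:250 (1.2e12, 2.4e11 and 4.8e10 gc/ml), with two Cre-positive mice and one Cre-negative mouse each. Give the tenth rabies alone to check for unpseudotyped virus. If the colony is homozygous, you'll need wild types as negatives. Centre the series on the supplier's recommendation if there is one, especially for tTA-amplified helpers.

Dilute freshly in sterile PBS in low-binding tubes and inject 100 to 200 nl, unilaterally. Three weeks later, inject 200 to 300 nl of rabies at the same site, and perfuse after seven days.

Stain for ChAT and the helper's tag, which can be invisible unstained at low doses. Count starters (helper plus rabies), local inputs and distant inputs in regions such as striatum and central amygdala. Look for healthy starters that are nearly all ChAT-positive, plenty of inputs per starter, and at most a handful of local cells and no distant ones in the negatives.

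Confirm the best dilution in a few more negatives, matching the virus lots and survival time you'll use for mapping. Subtract their mean count from your local counts only, which matters most when starters are few. If background only disappears when spread does, switch to a low-affinity TVA helper such as TC66T.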